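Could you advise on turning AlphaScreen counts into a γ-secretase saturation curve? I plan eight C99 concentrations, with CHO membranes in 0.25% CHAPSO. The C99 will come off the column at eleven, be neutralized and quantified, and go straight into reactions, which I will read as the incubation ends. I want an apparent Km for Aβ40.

With a protein that self-associates, I look first for time spent in storage, when samples can drift from their original state. Even poisoned sediment can go on making carbon dioxide while awaiting analysis. For C99, time in the freezer can spoil the low end of the curve while sparing the plateau, probably through aggregates that bridge the beads. But that storage effect needs a holding period, and neither your substrate nor your finished reactions will have one.

Keep your schedule and calibrate as usual with synthetic Aβ40. Dilute samples below 5 nM C99, which competes for antibody, and match the standards. Stay within roughly 0.25–20 nM Aβ, convert to rates, and fit v = Vmax[S]/(Km + [S]).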